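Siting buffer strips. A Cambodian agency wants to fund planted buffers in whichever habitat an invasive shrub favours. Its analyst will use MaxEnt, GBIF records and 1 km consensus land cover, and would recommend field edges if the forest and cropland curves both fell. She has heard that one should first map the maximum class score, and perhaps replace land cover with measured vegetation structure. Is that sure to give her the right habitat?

No. The map is a workable screen, but cannot establish a cause. Replacement is only the first thing to try if finer imagery points to misclassification, and it could discard real habitat signal.

For Southeast Asian invasive shrubs and herbs, suitability mostly falls as scores rise across contrasting classes, on visual rather than statistical evidence. Low scores can mean disagreement among source maps, so they do not identify edges.

She should exclude open water and map each pixel's highest score beside suitability. Expect many suitable sites at low maxima. If they concentrate there, she should report uncertain or mixed cover and withhold the field-edge recommendation.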